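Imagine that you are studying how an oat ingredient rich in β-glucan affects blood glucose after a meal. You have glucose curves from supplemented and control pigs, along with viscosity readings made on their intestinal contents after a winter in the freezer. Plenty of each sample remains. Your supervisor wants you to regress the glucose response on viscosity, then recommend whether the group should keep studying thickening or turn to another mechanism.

Before fitting anything, ask whether your predictor survived storage. A freeze and thaw can erase practically all the measurable thickening from β-glucan. Your regression could then show nothing, and you would abandon a mechanism you had never properly tested.

So go back to the bench. Thaw, mix and spin at 12,000 × g for 10 minutes. Save half of each supernatant unheated, and give the rest 10 minutes at 80°C in a closed tube. Mix it, cool it and read both halves at matching temperature and shear rate. Do we heat the controls? Yes, because they roughly double too. The diet's contribution is heated oat minus heated control, on the same basal feed.

Now report both measurements and run your regression on log heated viscosity. Interpret it cautiously. We think heat redissolves aggregated polymer, but the evidence is thin, and the capacity you recover may differ from what the intestine experienced. Check against some freshly collected samples before you claim that thickening explains the glucose response.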